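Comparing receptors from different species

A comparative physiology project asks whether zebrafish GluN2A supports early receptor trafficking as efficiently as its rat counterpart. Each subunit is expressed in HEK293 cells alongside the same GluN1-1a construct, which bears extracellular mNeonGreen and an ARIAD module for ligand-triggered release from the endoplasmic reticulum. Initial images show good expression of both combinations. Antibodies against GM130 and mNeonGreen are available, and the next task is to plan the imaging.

The comparison should rest on delivery to the plasma membrane. Mammalian GluN1/GluN2A can arrive there within 60 minutes while its overlap with GM130 remains unchanged. Two flat Golgi curves would thus be no evidence that the species behave alike.

Transfect GluN1-1a and untagged GluN2A at 1:2. About a day later, expose cells to 1 µM ligand for one hour, reserving untreated controls. After seven minutes in 4% paraformaldehyde, label the unpermeabilized cells with anti-mNeonGreen and a spectrally separate secondary, then fix again. Calculate background-corrected antibody signal divided by native mNeonGreen for at least 50 whole cells per condition, drawn from independent transfections. Express values relative to the released rat receptor, and analyze their logarithms with species and ligand as factors.

Evidence for the absent Golgi peak is limited and mixed, and it may not extend to fish subunits. Pilot both readouts for each species, sampling the surface at 0, 30, 60 and 120 minutes. GluN1/GluN3A, which becomes Golgi-enriched at 30 minutes, provides a positive control for colocalization.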